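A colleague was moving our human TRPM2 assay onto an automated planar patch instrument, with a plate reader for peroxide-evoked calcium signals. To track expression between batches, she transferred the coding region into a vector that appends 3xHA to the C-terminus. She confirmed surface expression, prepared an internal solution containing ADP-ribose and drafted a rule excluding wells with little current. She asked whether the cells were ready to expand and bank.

Hold off on banking and change the construct. Human TRPM2 with this tail gets to the plasma membrane, but loses nearly all of its peroxide response and much of its ADP-ribose current. The defect belongs to the protein, so it will follow the cells onto any instrument. Her expression check would pass them, while her exclusion rule would discard affected wells as technical failures.

She should amplify the coding region with a reverse primer that replaces the native stop with one HA copy and then an immediate stop, ahead of the cloning site. Sequencing should show all the vector's repeats beyond that stop. This shorter tag largely rescues activity.

On the first plates, she should include the new construct, untagged channel and mock-transfected cells. She can compare H2O2 responses on the reader, then peak current divided by capacitance at 0.2 and 0.6 mM ADP-ribose with identical internal calcium. Wells should be excluded for recording quality, regardless of response size. Few recordings underpin the rescue, so these controls should decide whether the cells get banked.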